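A supporting reagent, present in great excess, can become a participant. For example, certain dyes drive hydrogen production only as aggregates. Concentrated ascorbate, supplied to donate electrons, can disperse them, probably by replacing the counterions that bind them, so a capable dye appears useless.

Likewise, some antibodies stain plant cell walls weakly when washed in high salt, which probably weakens their attachment to sugars. The microscopist may then blame another reagent, or decide that the sugar is rare. Both errors come from treating the solution as blank.

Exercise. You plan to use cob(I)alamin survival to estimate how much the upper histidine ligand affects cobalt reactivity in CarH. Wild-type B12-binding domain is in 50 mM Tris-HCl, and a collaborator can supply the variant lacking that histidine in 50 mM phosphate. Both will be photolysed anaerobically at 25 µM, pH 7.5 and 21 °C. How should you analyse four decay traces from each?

Solution. Each protein is tested against just one concentrated background, and any influence of that background is folded into its result. The buffer corresponds to the ascorbate or salt, and the histidine would receive the undeserved blame. The direction is a specific observation, with no proven mechanism: both proteins lose Co(I) to Co(II) faster in Tris than in phosphate. The variant already lasts longer when both are in Tris, and this design would exaggerate its advantage over the wild type.

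No statistical treatment can separate the two effects. First exchange both proteins thoroughly into 50 mM sodium phosphate, 100 mM NaCl, pH 7.5, to preserve Co(I) better. Repeat the pair in Tris, holding pH, ionic strength, temperature, degassing and illumination constant. If the 388 nm traces are exponential, fit A(t) = A∞ + ΔA·exp(−kt), and calculate half-lives as ln(2)/k. Compare proteins only within a buffer, and name that buffer beside every value.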